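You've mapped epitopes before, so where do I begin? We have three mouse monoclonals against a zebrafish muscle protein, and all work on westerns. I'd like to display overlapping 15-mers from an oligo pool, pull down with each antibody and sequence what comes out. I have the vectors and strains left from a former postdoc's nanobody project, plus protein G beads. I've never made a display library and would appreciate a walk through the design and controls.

Begin by checking the vector, probably a pIII phagemid needing TG1 and helper phage. If it has a long tagged linker before pIII, I'd cut that to three alanines by inverse PCR, since such linkers may make hydrophobic peptides bind blocked surfaces. Check that a control epitope still pulls down. Western reactivity suggests linear epitopes, so tiling should work.

1. Tile 15-mers every one or two residues, adding primer sites and in-frame cloning ends. Exclude internal cloning sites and include a control epitope absent from the vector.
2. Amplify for about 12 cycles, replace the nanobody insert and collect at least 100 transformants per tile.
3. Rescue, PEG-precipitate and sequence the input.
4. Incubate 10^10 phage with 1 to 2 µg antibody overnight, capture on blocked beads and wash five times with PBS-Tween. Run duplicates alongside beads-only, isotype and control-epitope antibody pulldowns.
5. PCR from the beads and sequence. One round usually suffices.

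Residues shared by enriched tiles locate each epitope. Confirm by peptide competition on westerns. If nothing enriches, try 40 to 60-mers.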